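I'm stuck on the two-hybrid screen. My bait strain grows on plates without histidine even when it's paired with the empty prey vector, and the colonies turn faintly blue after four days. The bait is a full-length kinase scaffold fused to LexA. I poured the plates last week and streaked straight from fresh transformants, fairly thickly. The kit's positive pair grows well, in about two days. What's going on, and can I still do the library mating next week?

Your bait is most likely autoactivating weakly, which is common with scaffolds. Heavy streaking and leaky HIS3 expression can explain growth, but the blue colour suggests some real activation too. That is less convincing on X-gal plates after four days, when background can appear. Next week is realistic if 3-AT, a competitive His3 inhibitor, suppresses the growth.

1. Pour selective plates lacking histidine with 0, 1, 2.5, 5, 10, 25 and 50 mM 3-AT. Add it from a filter-sterilised 1 M stock once the agar cools to about 55°C.

2. Test bait plus empty prey, the positive pair, and LexA alone or the kit's negative bait plus empty prey. Use diploids if available, since that is what you'll screen. Resuspend a few colonies of each in water, adjust to an OD600 of 0.1, and spot 5 µl of tenfold dilutions. Include a plate with histidine as a growth control.

3. Read them at three days and again at five to seven. If only the bait and positive pair grow without 3-AT, it's autoactivation. If background vanishes on dilution, it was mostly your thick streak. If the negative control also grows when dilute, suspect leaky HIS3 or histidine in the medium, and remake the plates if low 3-AT doesn't stop it.

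4. Screen at the lowest concentration that keeps the bait clean while the positive pair still grows, since excess 3-AT loses weak interactors. Check one plate at screening density too, and require hits to turn clearly bluer than bait plus empty prey.

If growth persists at 25 to 50 mM, postpone the mating. I'd then split the scaffold at domain boundaries, removing any acidic stretches that might activate, and confirm expression with an anti-LexA western. Moving LexA to the other terminus or using a lower-expression vector can also help if you need the full-length protein. Order the truncation primers now, so a bad titration costs you less time.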